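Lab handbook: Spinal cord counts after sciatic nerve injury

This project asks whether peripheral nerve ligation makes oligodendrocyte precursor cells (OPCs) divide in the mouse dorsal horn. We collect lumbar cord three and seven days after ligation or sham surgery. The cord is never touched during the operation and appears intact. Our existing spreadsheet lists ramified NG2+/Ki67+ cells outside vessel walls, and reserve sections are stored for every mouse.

The detail that matters is the timing, because dorsal horn microglia divide vigorously in the days after nerve injury. Dividing microglia can be both ramified and NG2+ in tissue that looks intact, so the spreadsheet cannot yet be read as an OPC count. This precaution draws on irradiated rat brain, and the amount of overlap in our cords must be measured.

1. **Stain reserve sections for NG2, Ki67 and Iba1 together.** This step matters most, since shape cannot separate the populations and avoiding vessels only removes pericytes. CD68 is unsuitable because it is undetectable in many microglia.

2. **Include age-matched shams for both days.** Surgery on the nerve may change the microglial share, so one correction cannot serve all groups.

3. **Acquire confocal stacks with roughly 0.5 µm spacing.** Accept a marker only if it surrounds the Ki67+ nucleus. A passing NG2+ process can otherwise be credited to the wrong cell.

4. **Read Iba1 first.** Enter positive cells as microglia or macrophages even when NG2 is bright. Only nonvascular cells with NG2 and without Iba1 qualify as presumptive OPCs.

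5. **Run an NG2, Iba1 and PDGFRα stain on neighboring sections.** Almost every presumptive OPC should carry PDGFRα. If many lack it, resolve their identity before continuing.

6. **Adjust the effect size.** Let c be the share of NG2+/Ki67+ cells positive for Iba1 in a group. Multiply the spreadsheet's fold change by (1 − c_ligated)/(1 − c_sham), which removes each group's own contamination.

7. **Tabulate both dividing populations per cubic millimeter.** Keep regions, ages and days separate, because their responses may differ. These densities do not show that OPC numbers grew or that oligodendrocytes were added.

If a batch cannot be restained, label its results as proliferating NG2+ cells and state that these may comprise microglia as well as OPCs.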